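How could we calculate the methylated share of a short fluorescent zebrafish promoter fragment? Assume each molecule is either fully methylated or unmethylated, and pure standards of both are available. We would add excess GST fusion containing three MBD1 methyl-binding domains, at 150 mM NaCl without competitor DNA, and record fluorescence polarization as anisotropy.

For equally bright probes, anisotropy averages as r = fM + (1 − f)U, where f is the methylated fraction and M and U are the standards' readings. Thus f = (r − U)/(M − U), which requires a wide gap.

On other short DNA without competitor, this fusion's gap nearly vanishes at 150 mM NaCl and opens at 300–400 mM. Outcomes vary by lab, and your sequence could differ, but similar behavior would make f mostly noise. Titrate protein against both standards at 150, 300 and 400 mM, and use the condition maximizing M − U.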